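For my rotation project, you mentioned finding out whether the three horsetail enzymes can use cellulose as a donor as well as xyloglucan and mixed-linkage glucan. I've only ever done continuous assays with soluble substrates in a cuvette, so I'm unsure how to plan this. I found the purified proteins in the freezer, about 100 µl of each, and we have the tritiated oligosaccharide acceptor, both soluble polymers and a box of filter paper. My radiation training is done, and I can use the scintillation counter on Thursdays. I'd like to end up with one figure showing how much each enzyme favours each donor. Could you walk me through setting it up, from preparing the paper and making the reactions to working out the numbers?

Use a stopped assay: the enzyme joins donor polymer to the labelled acceptor, you wash away unused acceptor, and you count what remains. Run a pilot first, including a BSA titration. The routine 0.1% can make cellulose look a poorer donor than it is, probably because enzyme sticks to the fibres. Keep the enzymes in small aliquots.

Use plain cellulose paper, such as Whatman No. 1. Alkali treatment makes it a better donor, so soak it overnight in 6 M NaOH (corrosive, so wear goggles and gloves). Wash with water, dilute acetic acid and water again until neutral, then dry and cut equal pieces of about 20 mg.

Make 20 µl reactions containing 2 µl enzyme, about 1 kBq acceptor, 50 mM succinate at pH 5.5 and, initially, 3% (w/v) BSA. Either include 0.3% soluble donor or pipette the donor-free mixture onto the paper. Incubate in sealed tubes at 25 °C, starting with enzyme, and stop with 10 µl formic acid. Include boiled-enzyme blanks for each donor and a no-donor control.

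For the pilot, stop separate tubes at 1, 4 and 24 hours, using 18 µl of each enzyme plus controls. The BSA requirement may vary between enzymes, so next try 0.1, 1, 3, 5 and 10% on all three donors, with diluted enzyme to save stock. Use the lowest concentration giving near-maximal cellulose activity for all donors. To check sticking, leave enzyme on damp paper overnight without acceptor at low and high BSA, elute in buffer for six hours, and assay on xyloglucan against enzyme handled identically without paper. Then run triplicates where incorporation is linear and below about 10% of the input, diluting the enzyme if necessary.

Dry the soluble reactions onto pencil-labelled paper squares. Wash these and the cellulose pieces in repeated changes of water overnight, collecting washes according to your radioactive waste rules. Check in the pilot that mixed-linkage glucan products stay bound by comparing with 75% ethanol precipitation. Dry the papers, add scintillant and count, alongside unwashed papers carrying the full acceptor dose. Dried papers keep, so you can save them for Thursday.

Subtract the blanks, divide by the input counts, and multiply by pmol of acceptor supplied. Divide by hours and µg of enzyme to get rates. Plot three donor bars per enzyme as percentages of its xyloglucan rate, showing individual replicates and giving absolute rates, BSA concentration and paper treatment in the legend. Provided the ratios have levelled off with BSA, call these preferences under your assay conditions, since paper and dissolved polymers aren't equally accessible.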